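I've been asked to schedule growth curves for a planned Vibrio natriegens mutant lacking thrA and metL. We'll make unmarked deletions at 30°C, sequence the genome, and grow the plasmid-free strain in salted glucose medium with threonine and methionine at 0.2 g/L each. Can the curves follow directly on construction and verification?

Stray mutations are the obvious worry, but genome sequencing covers those. The timetable also assumes that compounds outside a cell will get in, and an intact membrane can defeat that assumption. Antibodies, for instance, miss the TIM-3 receptor stored within T cells.

This species apparently can't be rescued with diaminopimelate (DAP) after losing its synthesis, possibly because import is poor. Such a deletion calls for a complementing gene beforehand, which would add a cloning stage.

But that trouble requires a supplement the cells can't use. My deletions leave other aspartate kinases supplying DAP, and this very double mutant is known to grow on threonine and methionine at our concentrations. I'll make the deletions on supplemented medium, without a helper plasmid, and book the plate reader to follow sequencing.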